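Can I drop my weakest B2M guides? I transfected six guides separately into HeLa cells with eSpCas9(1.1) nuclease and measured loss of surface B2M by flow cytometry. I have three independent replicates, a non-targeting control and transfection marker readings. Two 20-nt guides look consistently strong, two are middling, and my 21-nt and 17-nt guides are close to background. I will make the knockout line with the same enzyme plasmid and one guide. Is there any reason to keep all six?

**Best answer:** Drop the weak guides and take your two strongest forward. Your screen measured the activity you need.

Nuclease rankings can mislead when the final editor is a paired D10A nickase. A guide that cuts poorly with a high-specificity nuclease, even one with a long or short spacer, can work well in such a pair. That may be because D10A needs only its HNH domain to cut, or because a strong partner compensates. Anyone using that design should screen pairs directly with the nickase before rejecting guides.

You, however, will make the line with one guide and the same nuclease you screened with. Both cutting domains are still required, and there is no partner to help, so the usual procedure applies.

1. Score each well as (B2M-negative fraction − background) / transfected fraction, taking background from the non-targeting control. This keeps uneven delivery from passing for a difference between guides.
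2. Average the three replicates for each guide and look at their spread. Treat the leaders as tied if the gap between them is small compared with that variation.
3. Repeat the top two alongside the control, keeping total DNA constant. Read transfection around day 3 and B2M loss around day 10, once existing protein has had time to disappear.
4. Sequence an amplicon across each cut site to confirm that the loss of staining comes with disruptive indels.
5. Choose the guide with the best reproducible knockout, and settle a tie by predicted off-targets. Keep the other as a backup.
6. Isolate clones, then confirm each by genotyping and staining.

Your 21-nt and 17-nt guides can go because they performed poorly with the very editor you will use. Testing them in nickase pairs would not change that decision.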